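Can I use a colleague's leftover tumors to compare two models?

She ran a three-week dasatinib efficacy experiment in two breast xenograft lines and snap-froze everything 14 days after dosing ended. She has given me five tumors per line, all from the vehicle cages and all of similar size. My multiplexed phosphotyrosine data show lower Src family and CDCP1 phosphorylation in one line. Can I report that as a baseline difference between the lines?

Yes, analyze it as an ordinary baseline comparison and report it if it passes the usual checks.

The timing would matter for tumors that had received dasatinib. After weeks of that drug, Src family kinases, their substrates and other targets can stay underphosphorylated for one to three weeks, long after plasma has cleared. A treated tumor taken on day 14 could then be mistaken for one with naturally weak signaling. Yours all came from vehicle cages, so there was no inhibition to carry over.

Correct loading with the channel medians of the immunoprecipitation supernatant. For each site, subtract one line's mean log2 intensity from the other's, test with individual mice as replicates, and apply Benjamini–Hochberg correction. Large baseline differences between models are common. Look at total protein and immune content as well, since either can change a phosphosite's signal without a change in kinase activity in the cancer cells.

Keep the claim to baseline phosphorylation. Src family signal alone will not tell you which line needs those kinases to grow.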